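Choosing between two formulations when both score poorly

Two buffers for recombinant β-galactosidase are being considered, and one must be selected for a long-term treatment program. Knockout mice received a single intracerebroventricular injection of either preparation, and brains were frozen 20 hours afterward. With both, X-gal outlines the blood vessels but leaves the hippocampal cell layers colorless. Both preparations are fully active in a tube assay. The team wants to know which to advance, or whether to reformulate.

The likely cause is that the brains were taken too soon. Enzyme spreads through the brain within a day, but hippocampal neurons take roughly two days to stain. At 20 hours, a good formulation and a poor one can look alike, so these slides justify neither ranking nor reformulating.

The essential fix is to repeat the injections with buffers and dose unchanged, and harvest both arms at 48 hours. If mice allow, add a matched pair of groups at 72 to 96 hours in case arrival is slower. Do not repeat the first-day harvest unless you also need to trace the route or onset.

If anyone fears the enzyme will be gone by then, work out 2^(−t/H), the share of internalized activity left after t days with a half-life of H days. In fibroblasts H is around nine, implying a loss of about a seventh by day two and a quarter by day four. Treat this as an approximation for neurons.

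On the new slides, give each animal one score for vessels and another for neuronal layers, including CA3. Stain wild-type tissue alongside to show what positive neurons look like, and untreated knockout tissue to show background. Compare formulations on the neuronal score at the same time point. An arm that still shows only vascular color needs a later look before being dropped.

Before committing, immunoblot leftover tissue. A predominance of mature enzyme, some 20 kDa lighter than what was injected, indicates that it has reached lysosomes. You still need the sections to identify the cells.

Support for the 48-hour mark is limited, and the later window is an educated guess. A new buffer could shift the timing, which a small series over several days would reveal.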